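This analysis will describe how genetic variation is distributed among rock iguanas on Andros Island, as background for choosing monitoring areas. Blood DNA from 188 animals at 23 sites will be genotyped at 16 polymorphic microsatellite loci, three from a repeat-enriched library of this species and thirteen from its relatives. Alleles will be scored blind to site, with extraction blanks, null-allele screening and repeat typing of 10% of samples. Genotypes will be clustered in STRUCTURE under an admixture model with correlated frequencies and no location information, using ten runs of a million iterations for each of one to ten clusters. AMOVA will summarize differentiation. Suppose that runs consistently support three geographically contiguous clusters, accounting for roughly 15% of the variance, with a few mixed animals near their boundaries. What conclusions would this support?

The interpretation depends on whether anything other than population subdivision could produce three stable, contiguous groups. One possibility is linkage, since STRUCTURE treats these loci as independent and tightly linked markers would count the same evidence twice. Sixteen loci scattered through a genome of well over a billion bases will sometimes share a chromosome, but they will usually be many megabases apart, far enough for recombination to remove most association. One redundant pair would slightly overstate assignment confidence while leaving fifteen independent markers. Inventing the pattern would require a substantial linked block whose variants also happened to sort geographically, which is very unlikely. A test of linkage disequilibrium within clusters would be sufficient to check this.

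A more relevant possibility is isolation by distance, because STRUCTURE can divide a smooth gradient into clusters when sampling is patchy. A gradient sampled at 23 sites would, however, tend to give many intermediate animals and progressively changing ancestry. Mostly clear assignments, with only a few mixed animals at the boundaries, favour real discontinuities, which are plausible on an island divided by tidal channels. Comparing site pairs at similar distances within and between clusters would show how sharp those boundaries are, especially where they coincide with sampling gaps.

The results would support three geographically coherent, appreciably differentiated genetic groups, with restricted gene flow between them. About 15% of the variance lies among groups, with the remainder within them. That figure is descriptive, since the same genotypes defined the groups, and an AMOVA significance test would not be independent confirmation. The mixed animals are consistent with limited interbreeding, but do not give a current migration rate. Monitoring should cover all three groups, with several sites in each and some near the boundaries. Finer structure may exist, and the data would not establish separate taxa or local adaptation.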